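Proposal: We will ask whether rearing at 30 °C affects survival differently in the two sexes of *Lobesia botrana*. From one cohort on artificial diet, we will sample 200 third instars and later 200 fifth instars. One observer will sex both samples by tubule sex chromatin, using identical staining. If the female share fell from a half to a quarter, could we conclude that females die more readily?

Review: The comparison spans two developmental stages and assumes that detection is equally good at both. Identical handling cannot guarantee this, because the specimen itself changes. When a marker becomes harder to see over time, its bearers appear to vanish from a population in which they are still living.

Your predicted decline is in just the direction that this would produce. Females of *L. botrana* show a clear W body as third instars, but in the highly polyploid nuclei of fifth instars it is tiny or absent. Surviving females would be tallied as males, and you could infer selective mortality without a single death. The fraction missed is unknown, so no standard adjustment can rescue the inference.

The conclusion would not follow, because a negative fifth instar is not necessarily male, however well stained. Please sex the later sample by testes or ovaries during dissection. Keep sex chromatin for the third instars, reading many nuclei alongside independently sexed controls of the same stage. Retain unresolved animals in each denominator, and claim a decline only if it holds whichever sex they are assigned.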